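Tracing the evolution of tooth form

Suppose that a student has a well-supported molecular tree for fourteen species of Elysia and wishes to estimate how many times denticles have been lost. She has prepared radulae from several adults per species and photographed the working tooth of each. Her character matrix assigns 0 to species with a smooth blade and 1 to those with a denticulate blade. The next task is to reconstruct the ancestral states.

Rescore each radula tooth by tooth before reconstructing ancestors. Denticles can be missing from the working tooth yet present on older ones, so an apparent evolutionary loss may merely reflect which tooth was photographed. Using scanning electron microscopy, inspect every accessible, fully formed tooth in the ascending and descending limbs, and list it by position as smooth, denticulate or unscorable. Assign 0 only when neither limb shows denticles, even after tilting. Enter mixed radulae as having both states, and treat any inferred loss that depends on those species as uncertain.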